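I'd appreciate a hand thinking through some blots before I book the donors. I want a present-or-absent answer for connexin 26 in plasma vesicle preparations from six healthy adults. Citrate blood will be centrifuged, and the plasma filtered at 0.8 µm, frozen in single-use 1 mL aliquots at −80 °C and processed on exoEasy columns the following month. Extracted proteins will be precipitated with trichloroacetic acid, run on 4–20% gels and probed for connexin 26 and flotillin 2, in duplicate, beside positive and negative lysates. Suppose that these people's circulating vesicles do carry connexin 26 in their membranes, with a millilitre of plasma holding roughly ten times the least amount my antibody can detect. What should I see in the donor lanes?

Your blot responds to the connexin 26 epitope that reaches the membrane, so the first question is how much survives the journey. Freezing could rupture or fuse some vesicles, but connexin 26 spans the bilayer four times and stays with the membrane even when soluble contents leak. Freezing would have to remove most of it to erase your signal, which is unlikely after a month at −80 °C and a single thaw.

Ordinary handling will use more of your margin. As a rough estimate, recovering half to two thirds through the column and precipitation, then splitting between two lanes, leaves about three times the detection limit per lane. You would need overall recovery below about 20% to lose the band. That is possible with a poorly dissolved trichloroacetic acid pellet, but it isn't the likeliest outcome, and weak flotillin 2 would warn you.

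The other question is whether you could see a band without any connexin. Plasma vesicle preparations carry immunoglobulin, whose reduced light chains run near 25 kDa, and a cross-reactive secondary could light them up. Your negative lysate wouldn't reveal this because it lacks plasma. It wouldn't turn your expected positive into a negative, but it matters for assigning the band. Use a secondary adsorbed against human immunoglobulin and run a donor preparation without primary antibody, which should be blank at that position.

On your assumptions, you should see a modest but detectable connexin 26 band in all six donors and both duplicates, at roughly 21–26 kDa and level with the positive lysate, possibly with a fainter dimer above it. Flotillin 2 should appear near 48 kDa, and the negative lysate should lack the connexin band. Dissolve the pellets thoroughly, avoid boiling because connexins can aggregate, and load the whole preparation across the two lanes. I would book the donors and keep the freezing step.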